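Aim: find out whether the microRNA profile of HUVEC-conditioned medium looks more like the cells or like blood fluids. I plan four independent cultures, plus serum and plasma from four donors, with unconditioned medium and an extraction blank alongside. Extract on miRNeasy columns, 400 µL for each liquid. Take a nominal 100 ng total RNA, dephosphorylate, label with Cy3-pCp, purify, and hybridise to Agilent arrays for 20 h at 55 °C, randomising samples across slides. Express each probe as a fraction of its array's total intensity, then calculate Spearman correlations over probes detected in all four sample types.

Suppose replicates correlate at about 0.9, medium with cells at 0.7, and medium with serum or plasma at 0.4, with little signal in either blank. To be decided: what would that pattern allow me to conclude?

The pattern would support the conclusion that, among the microRNAs detected in all four sample types, HUVEC-conditioned medium resembles the cells more closely than it resembles serum or plasma.

Replicate correlations of about 0.9 show that the profiles are reproducible and give a practical ceiling for the comparisons. Against that, 0.7 is a substantial but incomplete match to the cells, and 0.4 is a clearly weaker match to the blood fluids. The quiet blanks show that the signal comes from the cultures, with little contribution from medium supplements or extraction reagents. Randomisation keeps slide effects from lining up with sample type.

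The nominal 100 ng deserves a thought, because RNA from 400 µL of fluid is scarce and hard to quantify, so true loading will probably differ between samples. A loading difference that scales all probes together, however, leaves their ranks unchanged, as does dividing by total intensity. Spearman correlation is also unaffected by any shared compression of the signal that preserves order. To create this gap, loading would have to reorder many probes substantially, and in a way that favoured the medium–cell pairing.

That is unlikely here. Probe-specific effects mainly arise near background or saturation, and restricting the analysis to commonly detected probes removes those that drop out at low input. Some weak probes may swap places, but the replicate agreement leaves too little noise to explain 0.7 versus 0.4. Moreover, medium, serum and plasma are the likely low-input samples, so a shared loading distortion would tend to make the liquids look alike, which works against the observed result.

The comparison can go ahead as planned. Report the correlations with their spread across cultures and donors and the number of shared probes, and describe the medium's profile as more cell-like than blood-like.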